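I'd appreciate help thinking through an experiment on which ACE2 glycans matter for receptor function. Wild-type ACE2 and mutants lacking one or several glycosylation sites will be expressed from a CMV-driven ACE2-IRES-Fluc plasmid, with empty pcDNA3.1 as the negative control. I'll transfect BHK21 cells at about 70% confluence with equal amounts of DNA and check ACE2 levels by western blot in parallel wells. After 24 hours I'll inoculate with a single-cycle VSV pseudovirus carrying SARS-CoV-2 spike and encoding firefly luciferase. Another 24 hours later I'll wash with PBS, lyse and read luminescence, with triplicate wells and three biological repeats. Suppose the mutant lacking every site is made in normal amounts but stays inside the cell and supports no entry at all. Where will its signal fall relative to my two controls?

Its signal will be far above the empty-vector control and probably close to wild type, even with no entry.

Your ACE2-IRES-Fluc plasmid makes the same firefly luciferase as the pseudovirus. After 48 hours of CMV-driven expression, transfected cells will contain plenty of it, wherever the ACE2 protein ends up. Washing cannot remove this intracellular enzyme, and empty pcDNA3.1 makes none. Wild type will add a viral contribution, so the mutant may read lower, but the size of that gap depends on how infection compares with plasmid expression. A dead receptor could easily look functional, and its normal western band would reinforce the mistake.

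Could overexpressed mutants also alter cell health or general virus uptake? They might shift readings modestly, but that would not erase the large plasmid signal or change this prediction.

Move ACE2 into a vector without Fluc, or use a pseudovirus with a distinct reporter such as NanoLuc or GFP. Include uninoculated wells for each construct, and measure surface ACE2 to distinguish failed trafficking from failed receptor function.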